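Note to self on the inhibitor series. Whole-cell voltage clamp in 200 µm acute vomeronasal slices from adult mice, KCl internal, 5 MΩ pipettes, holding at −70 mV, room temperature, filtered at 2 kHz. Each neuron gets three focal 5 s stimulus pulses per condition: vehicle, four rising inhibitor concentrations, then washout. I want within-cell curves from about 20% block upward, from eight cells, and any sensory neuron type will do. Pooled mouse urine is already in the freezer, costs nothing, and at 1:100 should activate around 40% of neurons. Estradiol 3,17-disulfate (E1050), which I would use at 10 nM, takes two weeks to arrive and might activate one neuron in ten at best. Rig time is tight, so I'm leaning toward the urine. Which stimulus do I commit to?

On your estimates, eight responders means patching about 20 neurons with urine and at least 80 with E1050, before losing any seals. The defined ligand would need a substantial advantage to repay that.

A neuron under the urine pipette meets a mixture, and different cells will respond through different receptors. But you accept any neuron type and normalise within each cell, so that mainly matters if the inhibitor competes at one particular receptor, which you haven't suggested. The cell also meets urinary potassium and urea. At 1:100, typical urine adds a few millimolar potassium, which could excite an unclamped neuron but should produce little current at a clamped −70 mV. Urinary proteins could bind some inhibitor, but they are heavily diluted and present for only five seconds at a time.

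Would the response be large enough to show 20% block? Work backwards from the precision you need. With three pulses per condition, the standard error of a small fractional block is about 0.8 times the relative scatter between pulses. For 20% to stand three standard errors clear, that scatter must stay below about 8%. Every picoampere of scatter therefore demands roughly 12 pA of response, and a high hit rate does nothing to supply it.

Nothing in your note predicts whether either stimulus clears that bar. It has been found experimentally that 1:100 urine yields only a few picoamperes at −70 mV, while 10 nM E1050 yields about 500 pA in responsive cells. Urine would need scatter of only a few tenths of a picoampere through 18 pulses, which is unrealistic. The steroid leaves room for about 40 pA, and that advantage repays both the wait and the search.

Commit to E1050 at 10 nM, target apical neurons, and allow for well over 80 recordings to obtain eight complete series. The large responses have not been widely confirmed, so run the pulse schedule with vehicle alone in your first responder. That will show whether the amplitude holds in your mice and whether the scatter and drift are small enough.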